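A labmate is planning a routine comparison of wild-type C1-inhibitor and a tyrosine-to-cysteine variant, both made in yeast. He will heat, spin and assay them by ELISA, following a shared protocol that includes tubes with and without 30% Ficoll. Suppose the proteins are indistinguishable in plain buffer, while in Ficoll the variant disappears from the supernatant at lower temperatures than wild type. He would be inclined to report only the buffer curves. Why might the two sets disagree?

Both sets can be right, because stability and aggregation change with the medium. Yeast-expressed Arg378Cys C1-inhibitor shows this same pattern, and reporting buffer alone could wrongly clear his variant.

The cause has not been pinned down. Ficoll may imitate the crowded cell interior, which encourages proteins to associate. Alternatively, the polymer or traces of oxidant in it may promote cross-linking of the new cysteine.

He should first try a repeat with Ficoll brought to the same level in every tube before centrifugation, since it slows sedimentation and may affect the ELISA. He should also confirm the difference by native PAGE. A non-reducing gel can then reveal cross-linked protein, and repeats in dextran and sucrose can help separate the explanations. If dextran reproduces the gap and sucrose does not, crowding gains support. If only Ficoll produces it, or sucrose does too, a solute effect is more likely.

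He should keep both conditions and report both sets of curves, leaving their significance inside cells open.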